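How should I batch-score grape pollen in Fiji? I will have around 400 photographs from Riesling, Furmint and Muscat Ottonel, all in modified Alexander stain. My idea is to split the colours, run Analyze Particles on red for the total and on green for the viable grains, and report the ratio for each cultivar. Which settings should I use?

Best answer: A quick run with one low size cutoff could overstate viability, especially for Muscat Ottonel. That cultivar commonly has small fuchsin-stained blobs beside its viable grains. They show in green but not red, so any that get counted push your ratio up.

Start with the complete PollenCounter macro, including the contrast and saturation adjustment. As a package, it agrees closely with hand counts across many cultivars, though blob-rich samples need checking. Working areas are 60–800 pixels² in red and 100–800 in green, with circularity 0.40–1.00 in both.

Derive those areas again from your own photographs. The red minimum must keep aborted grains, and the green minimum should sit just under your smallest viable grain.

For a few images of each cultivar, including the blobbiest, run green first at the red minimum and then at the raised one. Look at what drops out, and compare both runs with your hand count for that cultivar. If viable grains drop out, come down. If blobs persist at the highest safe cutoff, count those samples manually. If only blobs, debris or aborted grains go and agreement improves, run the batch with the raised value.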